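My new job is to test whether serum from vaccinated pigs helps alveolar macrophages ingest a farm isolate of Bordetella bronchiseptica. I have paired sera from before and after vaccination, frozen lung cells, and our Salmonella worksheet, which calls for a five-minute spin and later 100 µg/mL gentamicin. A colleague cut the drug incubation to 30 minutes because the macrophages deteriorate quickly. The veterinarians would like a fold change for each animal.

A fold change is only useful if the colonies came from inside cells. With this species, true recovery may be just 0.01% of input. Suppose ten million bacteria give 1,000 internalized before vaccination and 2,000 afterward. If one in a thousand survives outside, I could count 11,000 and 12,000 and miss the doubling.

So the dose comes first. I'll begin at 1 mg/mL, or 20 µL of 50 mg/mL stock per final mL, for 30 minutes at 37 °C. That amount isn't established for farm isolates, so I'll try 0.25, 0.5, 1 and 2 mg/mL against the complete inoculum in serum-containing assay medium without macrophages. After washing and plating each entire sample, I'll take the lowest concentration that consistently leaves nothing alive.

I'll infect at about 100 bacteria per cell for an hour without spinning, since forced contact hastens necrosis and lets gentamicin in. If lactate dehydrogenase release before lysis exceeds that of uninfected cells, I'll add fewer bacteria. Only then will I wash, lyse in 0.5% Triton X-100, plate and calculate each pig's ratio.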